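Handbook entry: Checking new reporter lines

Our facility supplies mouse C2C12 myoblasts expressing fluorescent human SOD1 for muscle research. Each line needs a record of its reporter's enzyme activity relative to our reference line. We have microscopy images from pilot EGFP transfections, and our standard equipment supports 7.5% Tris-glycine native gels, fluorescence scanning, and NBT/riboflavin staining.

Build lines intended for activity gels, including the reference, with SOD1-tdTomato.

1. Reserve EGFP for microscopy and denaturing immunoblots, because its fusion migrates so near mouse SOD1 that an inactive reporter could appear functional.
2. Run parental cells and inactive G85R-tdTomato alongside, because the tag recommendation comes from qualitative observations in one cell line.
3. Scan, then stain. If either control clears at the reporter positions, alter gel percentage or running time to separate the host enzyme.
4. Divide background-corrected reporter clearing by its fluorescence to account for expression, omitting the host band, and compare with the reference.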